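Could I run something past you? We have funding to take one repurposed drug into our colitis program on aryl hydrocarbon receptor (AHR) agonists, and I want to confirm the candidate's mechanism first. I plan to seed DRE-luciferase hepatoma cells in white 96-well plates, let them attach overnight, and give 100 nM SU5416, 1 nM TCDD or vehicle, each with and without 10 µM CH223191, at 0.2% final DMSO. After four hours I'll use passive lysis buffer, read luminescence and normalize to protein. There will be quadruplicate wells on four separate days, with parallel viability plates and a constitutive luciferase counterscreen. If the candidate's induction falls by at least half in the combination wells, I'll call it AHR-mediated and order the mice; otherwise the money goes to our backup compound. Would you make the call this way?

The decision rests on whether a real AHR agonist could survive your antagonist, so I would start with the concentrations. CH223191 at 10 µM is in 10,000-fold excess over TCDD but only 100-fold excess over SU5416. Competition depends on each ligand's concentration relative to its affinity, so those ratios do not settle the matter, but they show that the two challenges need not be equivalent. If 100 nM SU5416 is near the top of the reporter's response, receptor occupancy could drop substantially while luminescence falls by less than half.

CH223191 is also a ligand-selective antagonist. It blocks halogenated aromatics such as TCDD well, but can be much weaker against structurally different agonists. SU5416, a nonhalogenated indolinone, belongs among the compounds for which blockade cannot be assumed, though findings on whether it escapes CH223191 are mixed across labs. Your TCDD control could therefore work perfectly while the candidate stays bright despite acting entirely through AHR. Adding more antagonist is an unreliable remedy, because solubility and off-target effects become limiting.

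The other risks look smaller. Four hours is enough for transcription and luciferase accumulation, and it limits metabolic loss of the drug. Matched DMSO at 0.2% should be tolerated. SU5416 is colored and inhibits kinases, but absorbance at 100 nM should be negligible, and your viability plates and constitutive reporter cover toxicity and direct effects on luciferase. None of those controls, however, would expose a failure of antagonism.

I would not make the call on the halving rule, because it risks sending your money to the backup for the wrong reason. My one change is to let genetic dependence decide: run the same treatments in AHR-knockout reporter cells alongside their parental line, with loss of the TCDD response confirming the knockout. If SU5416 induction disappears too, order the mice, whatever CH223191 does. I am fairly confident that the present rule carries a real risk of a false negative, though I cannot predict how much inhibition you would see.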